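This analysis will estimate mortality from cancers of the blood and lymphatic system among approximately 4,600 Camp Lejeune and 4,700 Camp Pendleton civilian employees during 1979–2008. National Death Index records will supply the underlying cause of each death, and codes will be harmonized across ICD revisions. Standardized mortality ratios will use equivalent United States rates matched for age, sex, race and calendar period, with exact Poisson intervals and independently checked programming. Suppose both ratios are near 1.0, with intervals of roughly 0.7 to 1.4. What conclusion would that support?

A standardized mortality ratio divides the deaths observed in a cohort by the number expected if national rates applied to its person-years. Its precision depends mainly on the number of deaths, and an interval of 0.7 to 1.4 implies roughly 35 at each base.

Using the underlying cause omits people who died with a blood cancer listed only as a contributing condition. To conceal an excess, such omissions would have to be substantially more common in these employees than nationally. That is unlikely, because leukemia, lymphoma and myeloma are usually selected as the underlying cause when they appear on a certificate, and the reference rates follow the same coding rules. The omission lowers observed and expected counts in similar proportion and leaves the ratio essentially unchanged.

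The result would support the conclusion that neither workforce had detectably higher mortality from blood and lymphatic cancers than the comparable United States population during 1979–2008. The similar ratios would also give no indication that Camp Lejeune employees fared worse than those at Camp Pendleton. A large increase relative to national rates, such as a doubling, would be incompatible with the data, whereas an increase of 20 or 30 percent would remain possible. We will report observed and expected deaths with each interval and describe the finding as no evidence of excess mortality for this group of cancers, with increases above about 40 percent unlikely.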